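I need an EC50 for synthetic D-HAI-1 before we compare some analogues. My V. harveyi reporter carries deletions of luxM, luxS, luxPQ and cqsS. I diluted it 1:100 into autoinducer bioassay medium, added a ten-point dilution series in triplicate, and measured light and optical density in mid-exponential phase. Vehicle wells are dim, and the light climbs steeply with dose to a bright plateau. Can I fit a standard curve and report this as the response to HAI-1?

The luxPQ and cqsS deletions leave LuxN as the only one of the three autoinducer receptors in your reporter, so yes, fit the standard curve.

Extra care is needed when a luxM luxS strain keeps all three receptors. There, the empty ones continue phosphorylating the shared relay, and early HAI-1 may yield only about 0.1% of the light from AI-2 despite doubling a low-dose AI-2 response. Late brightness may then involve endogenous CAI-1. Your cells have neither of those other receptors to hold the light down, and they cannot sense CAI-1 through CqsS.

Subtract the medium blank from each light reading and divide by optical density to get R. Fit R = bottom + (top − bottom)/(1 + (EC50/c)^h), where c is concentration and h is the Hill slope. Confirm that both plateaus are covered and that growth is similar across doses. Reported HAI-1 responses vary among labs, so check yours with independent cultures, then give the EC50 with its confidence interval, genotype and read time.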